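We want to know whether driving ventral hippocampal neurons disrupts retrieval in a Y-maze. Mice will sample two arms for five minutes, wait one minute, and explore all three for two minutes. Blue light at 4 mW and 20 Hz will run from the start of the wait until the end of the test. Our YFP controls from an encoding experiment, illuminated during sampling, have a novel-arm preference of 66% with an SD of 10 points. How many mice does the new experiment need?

Begin with the score, P = 100 × novel time/(novel time + familiar time). Indifferent exploration gives 50, so controls with mean C have only C − 50 points to lose.

If stimulation removes a fraction f, the groups differ by D = f(C − 50). For 80% power at a two-sided 5% level, each needs n ≈ 2(1.96 + 0.84)² × SD²/D², or about 16 × SD²/D².

Crucially, C depends on when the light is on. Flashes during sampling end before scoring, whereas flashes through the delay and test can erase preference without any opsin. Visual distraction is the suspected explanation, and the evidence is sparse.

With f = 1, borrowing C = 66 gives about seven mice. The prudent assumption is 50–55. At 55, n becomes 64, and as C approaches 50, n grows without limit.

It follows that C must be measured. Run separate groups of shielded, tethered YFP mice with no light, sample light, and delay-plus-test light. Use the last group's mean and SD if it clearly beats chance. Otherwise, change tasks, because matching groups at 50 would say nothing about retrieval.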